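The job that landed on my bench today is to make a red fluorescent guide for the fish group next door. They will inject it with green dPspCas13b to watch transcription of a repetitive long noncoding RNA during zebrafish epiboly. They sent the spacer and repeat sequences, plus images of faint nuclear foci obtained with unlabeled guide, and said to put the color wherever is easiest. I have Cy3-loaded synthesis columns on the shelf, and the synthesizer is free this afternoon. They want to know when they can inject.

A quick run on those columns could give them bright red embryos with no labeled transcripts, and they might conclude that the gene was silent. The support places Cy3 at the 3′ end, which for PspCas13b is the direct repeat. Dye there can destroy labeling, probably by interfering with folding or recognition.

So I'll use an ordinary support, build the repeat from unmodified RNA, and couple Cy3 phosphoramidite last, on the 5′ spacer end. Mild deprotection and HPLC follow. If the amidite is unavailable, a 5′ amino linker and Cy3 NHS ester will do. Dye at this end should actually sharpen their foci, so 2′-O-methyl phosphorothioate on the first three residues is optional.

They can inject once it is purified. My handover note will say to precomplex 8.4 µM guide with 5.6 µM protein and use about 1 nL per zygote. Since few guides have been tested this way, they should compare it with unlabeled and non-targeting versions, score green nuclear foci apart from nucleolar aggregates, and confirm them by single-molecule FISH.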